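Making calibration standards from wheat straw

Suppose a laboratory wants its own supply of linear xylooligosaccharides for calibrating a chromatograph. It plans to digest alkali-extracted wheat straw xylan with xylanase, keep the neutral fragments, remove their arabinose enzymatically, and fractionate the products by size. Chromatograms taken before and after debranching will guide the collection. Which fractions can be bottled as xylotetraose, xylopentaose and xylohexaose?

A fraction is useful as a linear standard only if its branches are gone, and neither size nor mass proves that. Xylotetraose carrying two arabinoses has exactly the mass of xylohexaose. Nor is survival of an arabinofuranosidase digest proof. In short fragments of alkali-treated grass xylan, at least one member of family GH62 removes solitary α-1,3-arabinoses but leaves those on consecutive xyloses. A branched fragment could thus be bottled under the wrong name. Family GH51 contains an enzyme, perhaps one of several, that removes both kinds.

Begin with a small comparison. Incubate one aliquot with 2 μM GH62, one with 2 μM GH51 and one without enzyme for 24 h at 21 °C. A peak that persists with GH62 but is cleaved by GH51 should not be collected as linear.

What one laboratory finds with these families is not always what another finds, so put a known mixture through the same procedure. Suitable components are a xylotetraose with a solitary arabinose and one with two on neighbouring xyloses. Follow the disappearance of each, since xylotetraose will appear even if only one reacts. When GH62 leaves only the paired form and GH51 converts both, crowding is the first explanation to try for straw peaks that need GH51. Any other result gives no basis for judging spacing.

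Even a peak that survives both enzymes may be branched, because neither removes arabinose capped by xylose. Test it with a GH3 xylosidase that removes such caps, for example CgGH3 at 2 μM for 24 h at 21 °C. Use a spare portion, as xylosidases can also shorten linear chains. A negative test leaves capping possible.

Finally, compare each debranched product with an authentic linear standard and look for remaining side chains by tandem mass spectrometry, turning to NMR where necessary. Prepare the bulk batch with the enzyme that debranched the straw most fully, and bottle only the fractions confirmed as linear.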